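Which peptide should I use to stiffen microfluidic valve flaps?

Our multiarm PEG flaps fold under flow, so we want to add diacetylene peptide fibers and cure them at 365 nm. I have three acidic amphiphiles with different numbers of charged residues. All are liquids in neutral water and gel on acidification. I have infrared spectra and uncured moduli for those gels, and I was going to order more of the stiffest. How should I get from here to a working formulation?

Uncured moduli and β-sheet bands report assembly, whereas diacetylenes react only when their neighbors are suitably spaced and oriented. Your stiffest gel could therefore cure poorly. Neutralizing the charges can even lower polymerization, probably by changing that packing. Hold the order until you have measured the reaction itself.

1. Make each peptide up at about 5 mM in water at pH 7, adding no salt. Skip gelation. A solution that pipettes easily may be full of fibers, and may merely thicken when cured.
2. Prepare matching samples at pH 5 and 9. Keep all three peptides, since one charged residue more or less can matter greatly.
3. Collect spectra at exposures between 30 seconds and an hour. Rank by the area under the curve from 400 to 700 nm, and narrow down the pH around the leader. This is the decision that matters most. A high 640 to 530 nm absorbance ratio indicates ordered blue polymer, though neither readout gives percent conversion.
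4. Bring every ingredient to the winning pH, then combine 50 mM amphiphile with 10% multiarm PEG. Add the cross-linker last. Try a positively charged one, since opposing the fibers' charge can give severalfold more stiffness.
5. Let the matrix set and irradiate under mineral oil. Use the time at which your slowest sample's modulus levels off. About 45 minutes may do with an intense lamp.
6. Measure moduli before and after curing at 0.1% strain and 1 Hz, alongside a nonpolymerizing control. A good formulation can stiffen by tens of times, while the control should barely move.
7. Measure again after a day in your running fluid. Buffered saline can cost roughly three quarters of the stiffness.

Support for pH 7 is thin, and the packing explanation is an inference. Rescreen whenever you change sequence, salts or lamp, especially if you move to cationic peptides.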